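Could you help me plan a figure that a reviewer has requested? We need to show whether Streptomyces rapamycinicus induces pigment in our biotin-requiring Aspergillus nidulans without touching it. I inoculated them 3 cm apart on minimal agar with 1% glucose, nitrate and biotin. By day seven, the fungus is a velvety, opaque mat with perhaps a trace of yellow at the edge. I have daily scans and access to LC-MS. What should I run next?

The opaque mat is what stands out. Even minimal medium supports enough growth to make induction nearly invisible, probably because each cell receives too little polaramycin B, the bacterial inducer. More replicates would repeat that problem. You need a thin veil of hyphae, which you get by feeding each partner from a small plug in otherwise unfed agar.

1. Make the base agar with 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄ per litre. Add no carbon or nitrogen source.

2. Punch two opposing 15 mm wells. Try several distances and keep one at which colour appears before the colonies meet.

3. Fill the fungal well with your minimal agar, containing 1% glucose, 10 mM nitrate and biotin.

4. Fill the other with M79 agar, containing 10 g glucose, 10 g peptone, 1 g casamino acids, 2 g yeast extract and 6 g NaCl per litre, at pH 7.2.

5. Spot 1 µL of spores on each plug, using 5 × 10⁶/mL for Aspergillus and 5 × 10⁸/mL for Streptomyces. Include plates without bacteria to check for starvation pigment, and resist enriching the base.

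6. Incubate at 30°C for about a week. Look for a yellow near side and an uncoloured far side. If the contrast is poor, reduce fungal density first.

7. Repeat with the bacterium inside dialysis tubing, since buried hyphae can make unseen contact. Expect the colour to be weaker.

8. Cut 1 cm squares in a grid over both colonies. Extract each with 3 mL of acetonitrile, acetic acid and water (79:1:20), then compare absorbance at 400 nm with orsellinic and lecanoric acid by LC-MS.

Photograph your current plates beside the new ones, as the benefit is only qualitatively established and nutrients might also act directly. Limit the figure's claim to induction at a distance on agar.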